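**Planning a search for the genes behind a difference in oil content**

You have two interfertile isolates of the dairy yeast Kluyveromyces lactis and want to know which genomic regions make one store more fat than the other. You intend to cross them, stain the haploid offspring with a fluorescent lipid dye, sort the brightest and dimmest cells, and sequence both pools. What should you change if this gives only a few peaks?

Take the cross through three meioses before sorting, intermating the unselected spores between rounds. In Saccharomyces cerevisiae reporter mapping, this reveals considerably more loci than one meiosis. Repeated sorting strengthens signals but does not close the gap, since linked alleles are still selected as a block. Results differ between labs, and for lipid in another species three is a starting point. Therefore, stain, sort and sequence one-meiosis offspring alongside, and count peaks at the same false discovery rate. Adopt the longer cross if it gives the clear increase you are looking for, and otherwise put the time into replicates.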